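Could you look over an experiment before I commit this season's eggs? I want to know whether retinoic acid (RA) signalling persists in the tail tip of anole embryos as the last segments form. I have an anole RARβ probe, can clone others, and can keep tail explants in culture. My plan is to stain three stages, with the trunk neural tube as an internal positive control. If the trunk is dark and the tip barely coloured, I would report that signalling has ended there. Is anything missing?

You need a test of RA dependence in the tip itself. The pattern you describe occurs in the late chick tailbud while signalling is active. RARβ is faint there, but another target, Crabp2, is easy to see and loses intensity in most specimens when RA receptors or synthesis are blocked. It isn't established that lizards have the same mismatch, so a pale tip would leave your question open. Here is how I would tackle it.

1. Make an anole Crabp2 probe, and run it alongside RARβ on untreated embryos at your three stages. Note any places where Crabp2 is clear and RARβ is weak. These are candidates for activity that your original plan would miss.

2. Keep the trunk control, but use it only to show that the RARβ probe works. It cannot vouch for that gene's sensitivity in the tail.

3. Cut tail explants matched for stage and size, and divide them between vehicle and antagonists of the RAR and RXR receptors. This comparison deserves the largest share of your eggs, because Crabp2 expression alone would not show that RA drives it in an anole.

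4. Try the chick conditions first. LG100815 and LG101208 work on chick tailbud explants when combined at 5 µM in the medium, and 24 hours is a reasonable initial exposure.

5. Fix both groups and stain them for Crabp2 in one run, with equal development times, so that processing cannot create a difference.

6. Compare the same region across the groups. Look for a reduction, which need not be a complete loss or appear in every explant.

If Crabp2 is undetectable or unchanged, you have no validated readout and should make no claim that signalling has ended. If it falls where RARβ is normally weak, report that RA signalling persists in the tip at that stage.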